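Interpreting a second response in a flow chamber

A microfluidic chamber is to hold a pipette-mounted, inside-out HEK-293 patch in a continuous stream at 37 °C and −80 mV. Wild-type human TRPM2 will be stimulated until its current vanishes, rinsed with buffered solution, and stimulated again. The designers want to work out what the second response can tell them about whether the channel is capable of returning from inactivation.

A chelator lowers free Ca²⁺ without abolishing it. For a simple site, equilibrium occupancy is [Ca²⁺]/([Ca²⁺] + Kd), so a sufficiently tight site stays filled at EGTA's 1 nM, whatever the flow. This probably explains why human TRPM2 remains inactivated there, yet can partly recover in ligand-free, Mg²⁺-free 10 mM CDTA, at estimated picomolar Ca²⁺. That recovery is barely documented and still unquantified, and the returning channels appear abnormally quick to inactivate. Before concluding irreversibility, compare equal Mg²⁺-free rinses of EGTA, plain CDTA and CDTA loaded to 1 nM Ca²⁺ on separate patches. Adopt trapping provisionally if only plain CDTA works.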